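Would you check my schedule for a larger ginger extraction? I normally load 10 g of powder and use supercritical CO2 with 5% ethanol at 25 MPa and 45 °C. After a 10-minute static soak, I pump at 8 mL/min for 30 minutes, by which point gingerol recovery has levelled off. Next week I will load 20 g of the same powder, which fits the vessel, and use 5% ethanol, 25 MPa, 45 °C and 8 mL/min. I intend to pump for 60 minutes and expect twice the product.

Hastily reusing the 30-minute program would give each gram half its usual solvent and could leave product behind. Your 60-minute schedule corrects that, and I would go ahead with it.

Extra time becomes an uncertain remedy when the fluid is made weaker, for example by cutting the modifier. Yield may then plateau lower or slowly catch up, and reports differ on which to expect. Your ethanol fraction, pressure and temperature are identical in both runs, and so is the powder. There is no reason to expect a different extractable amount per gram, so ordinary scaling applies.

1. Calculate the present solvent-to-feed ratio as F = flow × time / plant mass. Yours is 8 × 30 / 10 = 24 mL/g.

2. Hold that ratio for the larger load. The pumping time is 24 × 20 / 8 = 60 minutes, as you proposed.

3. Keep the 10-minute soak, starting it once the bed has reached temperature. It does not count toward F, because no fresh fluid passes through.

4. Pack the powder evenly to its usual density, so that fluid does not channel through the deeper bed. Confirm that the pressure drop stays within the normal operating range.

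5. Provide twice the usual CO2 and ethanol for the pumping stage, and make sure that the collector can hold twice the liquid.

6. Assay the extract within your calibrated range, and compare gingerol yield per gram with your usual value. Expect about the same figure, and therefore about double the total product.

That comparison on the first batch is enough to check the scaling on your equipment. If it falls short, look first at packing and collection losses. You do not need to fit separate plateaus or optimize the conditions again for this change.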